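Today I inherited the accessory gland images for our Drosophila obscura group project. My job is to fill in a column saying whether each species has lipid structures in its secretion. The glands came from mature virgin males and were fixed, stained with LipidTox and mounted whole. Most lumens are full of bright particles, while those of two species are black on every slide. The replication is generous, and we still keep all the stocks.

What would make me believe those black lumens? I would need to know that dye touched the secretion, and nothing on these slides tells me so. The bright species vouch for the staining solution, but their walls may be more permeable. All those replicates could be one barrier encountered repeatedly. I doubt anyone knows how common that is, so both species go down as unknown until I check.

The main job is to dissect more males, nick the fixed glands with a needle, and give them an hour in LipidTox at 1:50. I'll image next to the nick after making sure there is still material inside. A bright stock gets nicked too, in case handling destroys the particles. Detergent would be easier, but it might extract my target.

I also want living glands under differential interference contrast, and nicked ones in LysoTracker Deep Red at 1:100 for an hour, though neither identifies lipid.

LipidTox-positive particles will earn "present". I'll write "absent" only if both stains fail on exposed contents and I see no similar particles optically. Any disagreement stays unknown.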